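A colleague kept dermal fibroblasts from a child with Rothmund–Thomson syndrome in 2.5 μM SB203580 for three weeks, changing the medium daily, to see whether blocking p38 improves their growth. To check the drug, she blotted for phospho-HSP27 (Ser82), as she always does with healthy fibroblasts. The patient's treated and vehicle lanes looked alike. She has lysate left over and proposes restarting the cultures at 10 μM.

She should hold the dose and blot the leftover lysate for total MK2, the direct substrate of p38. In Rothmund–Thomson fibroblasts, phospho-HSP27 can persist with p38 blocked, probably because other kinases reach Ser82. Her experience with healthy cells therefore does not transfer. She should resolve 45–50 kDa well and find the doublet in the vehicle lane. If treatment removes the upper, activated band and leaves the lower one, the drug worked. If the upper band survives, she should check her stock and dosing. Without a vehicle doublet, the blot is inconclusive.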